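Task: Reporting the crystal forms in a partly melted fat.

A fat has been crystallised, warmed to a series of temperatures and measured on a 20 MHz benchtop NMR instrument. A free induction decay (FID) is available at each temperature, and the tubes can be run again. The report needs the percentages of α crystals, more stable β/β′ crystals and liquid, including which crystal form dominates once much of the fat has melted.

Partly melted fat is where a fit with one function per phase can name the wrong dominant form. A single damped sinc probably cannot describe real β/β′ crystals, so the α Gaussian takes up the remainder. Up to roughly a quarter of the signal can be assigned to α that is absent. Suspect this if the fitted α time constant is 8–10 µs.

1. Rerun replicate tubes, recording about 100 µs of FID followed by a CPMG echo train that covers the liquid decay.

2. Build these fixed sets of functions.
   - For α, use exp[−½(t/T)²] with 20 linearly spaced T values confined to 11–13 µs.
   - For oscillating β/β′, use exp[−½(Bt)²]·sin(At)/(At) with 40 linearly spaced A values from 0.145 to 0.190 rad/µs.
   - For non-oscillating β/β′, use exp(−t/T) with 100 log-spaced values from 17 to 45 µs.
   - For semisolid, use 100 log-spaced exponentials from 50 µs to 2 ms.
   - For liquid, use 100 log-spaced exponentials from 2 ms to 1.2 s.

3. Choose B by minimising residuals for a well-tempered sample, then fix it. Expect 0.060–0.067 µs⁻¹.

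4. Fit the whole decay by non-negative least squares, with only the amplitudes free.

5. Sum each class, pool the two β/β′ sets and divide by the total. List semisolid separately.

6. As a check, fit the FID alone with S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters positive and free. Calculate M₂ = 1/T² + A²/3. About 0.007 µs⁻² indicates α, whereas 0.014–0.016 µs⁻² indicates β/β′ and contradicts a mainly α result.

The fractions are semi-quantitative and do not separate β from β′. A few percent of α may still be spurious, a purely α solid can show substantial false β/β′, and replicates can differ by several points at low solids. The supporting evidence is limited to cocoa butter, so confirm representative samples by X-ray diffraction.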